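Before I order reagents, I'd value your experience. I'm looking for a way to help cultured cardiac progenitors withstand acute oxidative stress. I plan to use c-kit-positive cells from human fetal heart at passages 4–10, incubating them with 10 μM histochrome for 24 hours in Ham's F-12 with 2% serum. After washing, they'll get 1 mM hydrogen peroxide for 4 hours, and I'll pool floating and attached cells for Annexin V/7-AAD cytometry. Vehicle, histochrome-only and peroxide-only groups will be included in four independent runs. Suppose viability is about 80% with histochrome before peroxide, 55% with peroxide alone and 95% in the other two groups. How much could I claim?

A cell in this experiment first spends a day in low serum with a redox-active, iron-chelating compound. It may take up some histochrome and adjust its antioxidant defences. Could it also stop being a progenitor? Vehicle cells experience the same low serum, and 24 hours is short for differentiation, which generally takes days to weeks. A large share of the population would have to convert to explain a 25-point survival gain. That is unlikely, and checking c-kit after pretreatment would suffice to support the description.

The cell is then washed and meets peroxide, which enters within seconds and drives damage partly through intracellular iron. Leftover histochrome might intercept oxidant outside the cell, but even the full 10 μM is only a hundredth of the peroxide dose, and washing leaves far less. Compound retained inside the cell would be part of the protection being tested. Pyruvate in F-12, if that is the challenge medium, will consume peroxide, so exposure will probably be a declining pulse. Both challenged groups share this, and 55% viability shows that the insult is effective.

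At four hours, pooling floating and attached cells captures most casualties, while 95% viability in the unchallenged groups shows that neither handling nor histochrome causes much death. Some damaged cells, however, may not yet bind Annexin V, so part of the benefit could be a delay.

The supportable claim is that histochrome pretreatment protects these cultured c-kit-positive fetal cardiac cells against acute peroxide injury, raising four-hour viability from about 55% to 80%. That prevents roughly 60% of the peroxide-induced death, with no evident toxicity at 10 μM. Lasting survival, preserved function, mechanism and benefit after transplantation would need further experiments.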